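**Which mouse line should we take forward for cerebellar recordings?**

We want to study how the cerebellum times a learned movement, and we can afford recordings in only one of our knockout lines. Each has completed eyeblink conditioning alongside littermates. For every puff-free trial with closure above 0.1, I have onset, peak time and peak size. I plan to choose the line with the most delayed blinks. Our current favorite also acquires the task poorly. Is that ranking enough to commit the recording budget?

Small, randomly timed eyelid movements also exceed 0.1 closure, and they make up more of a poor learner's detections. They pull onset and peak averages toward the middle of your search window, so your ranking could select a line that simply learns weakly.

Before committing, plot amplitude against latency for each line and its littermates. Then fit `latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)` separately for onset and peak, using each trial's uncentered amplitude. Confirm that amplitudes overlap. Favor a line whose delay persists among large, similarly sized blinks, but keep the unadjusted estimates, since adjustment can hide linked changes in size and timing.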